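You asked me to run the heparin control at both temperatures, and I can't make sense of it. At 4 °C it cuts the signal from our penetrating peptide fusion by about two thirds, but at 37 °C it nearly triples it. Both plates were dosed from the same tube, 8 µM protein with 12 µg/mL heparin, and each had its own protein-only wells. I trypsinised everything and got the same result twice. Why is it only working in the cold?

The heparin is probably binding your protein at both temperatures, but at this ratio it's also gathering it into particles. At 4 °C endocytosis is essentially off, so you see heparin reducing surface binding or direct entry. At 37 °C cells can swallow the particles that settle on them, each carrying lots of protein, and that outweighs the competition. Your 12 µg/mL is only about 0.8 µM heparin chains, or ten proteins per chain, so protein probably outnumbers the binding sites, which favours bridging. The rise doesn't rule out heparan sulfate dependence or show better cytosolic delivery, since the extra protein may be in endosomes.

A less likely possibility is that warming itself drives aggregation, so the shared tube became two different mixtures on the plates. Those clumps could also survive trypsin on the cell surface and read as uptake. Here's how I'd sort it out.

1. Test the mix without cells. Hold protein with and without heparin at each temperature for your usual dosing time, look under the microscope, then spin at 16,000 g for 10 minutes at that temperature and measure the protein left in solution. Heparin-dependent loss at both temperatures supports the first explanation, while loss only at 37 °C supports the second. If nothing pellets, check for smaller complexes by DLS.
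2. Repeat with 0, 12, 50, 150, 500 and 1,000 µg/mL heparin, adding protein last. I'd expect the 37 °C increase to turn into inhibition once heparin is in clear excess. The ratio alone won't tell you where, since even low doses inhibit some peptides. Dropping the protein to 1 or 2 µM should help with either cause, if you have enough signal.
3. Image the 37 °C cells live with a membrane stain. A z-stack will show whether any coarse spots are inside or stuck on top. If they're outside, add three washes with 1 mg/mL heparin before trypsin.

For the routine control, use the lowest heparin dose that blocks well at both temperatures without forming particles. If none does, try a short heparin fragment, which bridges less, or pretreat the cells with heparinase. Compare the raw signals too, because the cold result may be two thirds off a very small number.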